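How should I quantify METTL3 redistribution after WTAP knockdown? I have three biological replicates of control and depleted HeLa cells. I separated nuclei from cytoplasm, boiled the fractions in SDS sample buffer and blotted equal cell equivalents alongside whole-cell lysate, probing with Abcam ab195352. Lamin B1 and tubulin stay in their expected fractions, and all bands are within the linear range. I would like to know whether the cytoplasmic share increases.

Most people would start with ordinary band densitometry, and that is the right choice here. Subtract local background from each METTL3 band, then calculate the cytoplasmic share as cytoplasmic signal / (cytoplasmic signal + nuclear signal). You loaded equal cell equivalents, so no adjustment for the proportion loaded is needed. Compare control and knockdown within each replicate, and show all three pairs. Use the whole-cell lanes, normalized for loading, to see whether total METTL3 changed too.

There is a problem with ab195352 when it is used for immunofluorescence. In fixed cells it labels nuclei but largely overlooks cytoplasmic METTL3, which can conceal exactly the movement you are studying. For imaging you would use Proteintech 15073-1-AP, checked against fractions and tagged protein.

Your samples, however, were boiled in SDS and blotted. On denaturing westerns, ab195352 detects both pools, so you have no reason to change antibodies or repeat the experiment. Quantify the blots you have, and include the lamin B1 and tubulin panels to show that the separation was clean.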